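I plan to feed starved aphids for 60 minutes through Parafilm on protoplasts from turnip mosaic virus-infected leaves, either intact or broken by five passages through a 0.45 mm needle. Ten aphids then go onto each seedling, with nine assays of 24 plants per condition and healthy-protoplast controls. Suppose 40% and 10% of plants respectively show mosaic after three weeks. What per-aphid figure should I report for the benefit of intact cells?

Report roughly 4.8-fold higher transmission per aphid from intact protoplasts, about 5.0% against 1.0%.

A plant escapes infection only if all ten aphids fail. Assuming they act independently, the per-aphid probability is 1 − (1 − P)^(1/10), where P is the fraction of plants infected. That gives 0.0498 for 40% and 0.0105 for 10%. The fourfold ratio between plants slightly understates the benefit because some plants receive more than one successful inoculation. With 216 plants per condition, a rough 95% interval is threefold to eightfold. Calculate the final interval from a binomial model with a complementary log-log link, allowing for variation among the nine assays.

The comparison would mislead if the needle destroyed the virus as well as the cells, but that is very unlikely. Wall-less protoplasts are tens of micrometres across and tear easily, whereas the virions are flexible filaments under a micrometre long that tolerate the much harsher blending used in purification. Five passages should leave them infectious, so you can attribute the benefit to feeding on intact cells.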